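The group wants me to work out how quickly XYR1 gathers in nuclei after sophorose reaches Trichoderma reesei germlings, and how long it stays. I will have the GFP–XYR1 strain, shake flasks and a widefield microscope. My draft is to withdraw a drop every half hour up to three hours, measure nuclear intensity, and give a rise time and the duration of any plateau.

A quick write-up could call a fluorescence plateau sustained XYR1 when intact protein was actually falling. With this fusion, the full-length band from non-denaturing extracts weakens after the first hour through the third, and GFP-sized bands intensify. Accounts of bright nuclei in those same cultures mean I cannot let the microscope settle it. Even a black cytoplasm would not show that the tag is attached.

I will therefore freeze cells whenever I take a drop and probe their extracts with anti-GFP. But believing that blot outright would be hasty too, since I might break the fusion myself while extracting it. At one and three hours I will also plunge half of the sample directly into hot SDS and run the pairs on one gel, with free GFP marking 27 kDa.

If both SDS lanes are chiefly intact fusion, I will take the rise and plateau from my images and replace any lysis that makes fragments. Otherwise I will run the whole series with SDS, time whole-cell XYR1 from the full-length band, and title the microscopy plot "nuclear GFP signal".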